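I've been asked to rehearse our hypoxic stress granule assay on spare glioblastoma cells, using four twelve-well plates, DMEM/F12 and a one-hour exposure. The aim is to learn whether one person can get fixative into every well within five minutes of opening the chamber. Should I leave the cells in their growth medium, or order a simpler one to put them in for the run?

Growth media can carry ingredients that silence the very reaction an assay is built to detect. This one has about 0.5 mM pyruvate, which can keep hypoxic glioblastoma cells from assembling granules. If I were testing their ability to respond, I would change to pyruvate-free medium an hour ahead.

But that error needs a granule count to act on, and my result comes from a stopwatch. These cells may well form very few granules, and their wells will take just as long to aspirate and fill.

I'll keep the growth medium, lay out the fixative, and time myself from breaking the seal to filling the last well.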